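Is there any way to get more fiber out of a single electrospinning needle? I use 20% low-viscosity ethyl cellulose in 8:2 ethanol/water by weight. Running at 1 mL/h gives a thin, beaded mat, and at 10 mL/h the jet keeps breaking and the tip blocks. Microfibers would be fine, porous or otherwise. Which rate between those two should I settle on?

Look well above both. This solution spins worse before it spins better, so tuning below 10 mL/h can cost you about a hundredfold in output. Spinning downward in a fume hood onto a grounded collector, try 30, 60, 100, and 150 mL/h, even if the first two sputter. Around 100–150, expect the cone to pull inside the needle and a steady jet to deposit porous, bead-free fibers that are more even than yours. Keep the fastest rate that does so repeatedly. Evidence across rigs is lacking, so verify by electron microscopy.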